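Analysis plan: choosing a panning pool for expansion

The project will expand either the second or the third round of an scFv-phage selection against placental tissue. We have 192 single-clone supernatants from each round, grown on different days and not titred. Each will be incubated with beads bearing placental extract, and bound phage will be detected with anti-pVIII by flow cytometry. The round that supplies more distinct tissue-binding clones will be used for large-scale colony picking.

The two sets were grown separately, so their phage yields may differ. If beads are washed before primary staining, nonspecific signal can increase with titre, and the more productive set could falsely appear richer in binders.

Free phage will therefore remain present during primary staining. Anti-pVIII will go straight into the overnight mixture at 1 µg/mL for one hour, with shaking at room temperature. Only then will beads be pelleted, washed once in PBS and given secondary at about 4 µg/mL. Suspended phage are thought to sequester spare antibody, although this is unproven.

Because the benefit may not generalise, we will first process a series of phage lacking scFv, covering our expected titres, with and without prior washing. The workflow showing the least slope and scatter will be fixed for both rounds. A known binder, if obtainable, will check for signal loss. Any increase in antibody concentration will trigger revalidation.

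Each score will equal the clone's geometric mean fluorescence over 10,000 events divided by the control series average. Scores of two or more, an arbitrary threshold, will prompt titring, sequencing and immunohistochemistry. The choice of round will rest on distinct, confirmed clones.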